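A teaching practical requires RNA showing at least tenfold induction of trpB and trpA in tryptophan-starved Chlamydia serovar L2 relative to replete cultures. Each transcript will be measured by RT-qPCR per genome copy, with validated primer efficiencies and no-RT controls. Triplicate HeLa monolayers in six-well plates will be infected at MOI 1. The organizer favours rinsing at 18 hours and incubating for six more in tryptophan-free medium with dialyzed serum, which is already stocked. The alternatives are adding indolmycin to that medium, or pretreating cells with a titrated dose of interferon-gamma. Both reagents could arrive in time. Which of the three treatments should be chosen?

Serovar L2 has an intact trpRBA operon, which TrpR holds at low expression while tryptophan is available. At 18 hours the inclusions contain actively growing reticulate bodies, so withdrawal arrives when the bacteria are well able to respond. Relief of repression needs no new round of division, and six hours is ample for transcripts to accumulate from that low baseline.

The main risk with a medium change is leftover tryptophan. Rinsing removes most of the old medium, dialyzed serum removes the other major external source, and continuing host and bacterial protein synthesis draws down the internal pool. Host protein turnover will return some, but derepression does not require complete exhaustion. Tenfold induction is therefore a reasonable expectation. Starved cultures may contain fewer bacteria than replete ones, which normalizing per genome handles, while the no-RT controls and validated efficiencies cover the obvious measurement errors.

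Adding indolmycin sounds like a way to deepen the starvation, but it inhibits tryptophanyl-tRNA synthetase, whereas TrpR senses free tryptophan. Blocking charging does not lower that free pool and could spare some of it. As a tryptophan analogue, the drug also carries a risk of acting on the repressor itself. It could therefore weaken the response the class is meant to see. Interferon-gamma does deplete tryptophan in HeLa cells through indoleamine 2,3-dioxygenase and can induce the operon strongly. However, it needs a dose titration, and pretreatment restricts the bacteria from early in infection, which can reduce the yield of chlamydial RNA. That effort would be justified for a lesson on host immunity or persistence, but this practical only needs induced transcripts.

Use the organizer's treatment: rinse at 18 hours and incubate for six more in the stocked tryptophan-free medium with dialyzed serum. Neither extra reagent needs ordering.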